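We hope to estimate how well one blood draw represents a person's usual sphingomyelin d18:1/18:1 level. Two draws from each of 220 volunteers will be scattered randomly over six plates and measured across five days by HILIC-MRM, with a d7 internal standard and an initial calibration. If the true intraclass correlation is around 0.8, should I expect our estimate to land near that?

It could come out lower. Sphingolipid slopes can drift over days despite the d7 standard, making a volunteer's draws disagree when injected far apart.

Add a curve and six evenly spread pooled controls to each plate. If slopes and control area ratios both hold within replicate scatter, your initial calibration is enough. If they shift together, use each sample's nearest curve in injection order, an approach that can roughly halve this lipid's analytical coefficient of variation. Make that choice first, then compute the correlation.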